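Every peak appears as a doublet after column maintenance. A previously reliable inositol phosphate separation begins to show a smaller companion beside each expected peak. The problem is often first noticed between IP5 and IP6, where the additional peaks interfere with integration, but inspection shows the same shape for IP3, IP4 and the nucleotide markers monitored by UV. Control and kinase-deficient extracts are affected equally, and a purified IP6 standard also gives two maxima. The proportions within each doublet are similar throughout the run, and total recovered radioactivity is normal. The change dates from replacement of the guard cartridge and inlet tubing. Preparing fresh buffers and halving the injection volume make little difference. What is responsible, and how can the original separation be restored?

The likeliest cause is a disturbed flow path at the column inlet, from a badly seated or defective guard cartridge or a gap at a new fitting. Part of each injection reaches the column late, so every compound, including the pure standard, splits in similar proportions.

Use the UV nucleotide markers for quick tests. First remove the guard and connect the column directly with tubing and fittings known to be good.

- If single peaks return, add back the new tubing alone. Splitting now implicates the tubing or its connections. Use a square-cut piece of the original bore, typically 0.25 mm or less, and hold it fully into the port while tightening. Fit new ferrules, since previously swaged ones may sit at the wrong depth.

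- If splitting returns only with the guard, check its orientation, seals and match to the holder. Reseat it, and replace it if the doublets persist.

- If doublets remain with both bypassed, the column inlet probably has a partly blocked frit or a void. Backflush at low flow to waste if the manufacturer permits, or replace the frit. A void usually means replacing the column.

After the repair, raise the flow gradually, equilibrate and confirm a single IP6 peak before running extracts. Rerun affected samples where possible, because the IP5 companion could be mistaken for PP-IP4.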